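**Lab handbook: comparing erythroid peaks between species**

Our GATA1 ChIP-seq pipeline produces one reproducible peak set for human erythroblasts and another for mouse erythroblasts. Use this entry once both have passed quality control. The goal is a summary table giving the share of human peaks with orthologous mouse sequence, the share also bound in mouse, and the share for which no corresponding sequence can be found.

1. Obtain pairwise chains and Ensembl's mammalian EPO alignment on matching assemblies. Independently built alignments miss different regions, even when their mapping rates are equal.
2. Run liftOver at minMatch=0.1. This admits partial matches, although it cannot find anything the chains omit.
3. Query every peak in EPO, accepting one or more bases aligned to mouse bases. This recovers peaks that liftOver alone would misclassify.
4. **Record a peak as non-alignable only when both sources fail.** This step matters most and may roughly halve the category. That size is weakly established, so never apply it as a correction factor.
5. Score placed peaks as conserved if they overlap mouse GATA1 peaks, and otherwise as alignable but unbound. Missing binding and missing alignment are different findings.
6. Tally placements by both sources, each alone, and neither. Check agreement between shared placements and gene order around some rescues, because pooling sources also pools their errors.
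7. Rerun comparisons with a stricter aligned-base cutoff to reveal any dependence on marginal matches.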